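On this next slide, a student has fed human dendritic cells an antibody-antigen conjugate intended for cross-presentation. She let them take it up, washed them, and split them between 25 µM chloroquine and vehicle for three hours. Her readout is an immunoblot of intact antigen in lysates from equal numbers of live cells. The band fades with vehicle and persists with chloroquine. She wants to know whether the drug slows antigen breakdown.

Yes, it does. Had she measured T cell activation, we would need MHC-I staining, because chloroquine can lower surface HLA-A2 even while a minimal-peptide control looks normal. But she measured the antigen itself, and that band requires no display on HLA. So proceed normally: normalize each band to its loading control, divide by the starting value, and compare treatments. More remaining antigen supports slower degradation. Which route supplies T cells is a separate question, to be tested with and without simultaneous TLR4 stimulation.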